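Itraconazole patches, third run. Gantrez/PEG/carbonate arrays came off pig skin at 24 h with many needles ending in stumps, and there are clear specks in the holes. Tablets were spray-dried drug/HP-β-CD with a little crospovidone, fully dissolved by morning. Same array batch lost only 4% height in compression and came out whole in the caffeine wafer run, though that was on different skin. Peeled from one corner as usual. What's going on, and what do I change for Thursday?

Most likely the cyclodextrin is weakening the swollen needles, and the clear specks are hydrogel tips. Precipitated itraconazole would usually look white. Tablets that are mostly HP-β-CD can make Gantrez/PEG/carbonate needles shed tips in skin by 24 hours, though the mechanism is uncertain. Dry compression says little about wet strength.

The caffeine run suggests the batch is usable, but both reservoir and skin changed, and this skin may grip harder or hydrate the arrays more.

Keep the cyclodextrin for solubility and cast PVA/PVP arrays today, as they tolerate it better. Use 15% PVA (85 to 124 kDa), 10% PVP (58 kDa) and 1.5% citric acid by weight in water. Dry, then crosslink at 130 °C for three hours.

Before Thursday, soak spare arrays for 24 hours in buffer alone and with a tablet in a realistically small volume, then compare mass gain and how easily the needles tear. Pick out some specks too, if you still have the skin. Soft cones that take up methylene blue are hydrogel.

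For the run itself:

1. Separate tablet from skin. Run itraconazole tablets on both hydrogels, plus Gantrez with drug-free cyclodextrin tablets and with glucose replacing the cyclodextrin. Use skin from one animal, ideally three each, and record the percentage of tips lost.
2. Change the removal. Blot the patch, hold the skin flat, free the edges and lift straight up with the whole base supported. Peeling bends the needles where they enter the skin. If it sticks, add a few drops of buffer after taking your last sample.
3. Control the water. Use the smallest fixed volume that dissolves the tablet, and keep any weight light and identical between cells.
4. If you have spare cells, remove two patches at 6 to 8 hours to see whether shorter wear helps.

If Gantrez breaks only with cyclodextrin, move to PVA/PVP, confirming intact removal before comparing permeation. Failure with only the drug tablets points to the drug or something carried over from spray drying. If nothing breaks, peeling was the likely cause. If everything breaks, suspect curing, handling, the skin or arrays that have deteriorated in storage.

The fallback is a carbonate-free batch cured at 80 °C for 24 hours, which should be tougher but may deliver more slowly and needs the same test with your tablets. Flag skin drug levels from affected cells, since retained tips can inflate them.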